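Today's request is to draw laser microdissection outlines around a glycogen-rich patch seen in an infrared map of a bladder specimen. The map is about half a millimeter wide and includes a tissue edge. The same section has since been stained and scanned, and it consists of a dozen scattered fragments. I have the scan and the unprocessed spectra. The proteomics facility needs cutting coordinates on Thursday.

We can only cut once, so finding the right fragment comes first. This slide offers many windows that are part glass, and ordinary mutual information (MI) can prefer them to the true site. A separate background class won't cure that, because MI still credits a tissue cluster for reliably landing on nothing.

Restricted mutual information adds the missing cost. To use it, I assign label 0 to pixels with low integrated raw absorbance, and to scan pixels that are near white once the glass color is subtracted in optical density. I equalize pixel sizes and split the rest by k-means into eight infrared and ten color classes.

At each placement I calculate MI over all labels, the share m with exactly one zero label, and the share b with two. I keep the placement maximizing MI + m·log₂(1−α) + b·log₂(1 + αm/b), with MI in bits and α = 0.25. If b is zero, that last term disappears.

I will export the outlines only if m is low, the urothelium and vessels line up, and the same spot wins with different cluster counts and α between 0.2 and 0.4.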